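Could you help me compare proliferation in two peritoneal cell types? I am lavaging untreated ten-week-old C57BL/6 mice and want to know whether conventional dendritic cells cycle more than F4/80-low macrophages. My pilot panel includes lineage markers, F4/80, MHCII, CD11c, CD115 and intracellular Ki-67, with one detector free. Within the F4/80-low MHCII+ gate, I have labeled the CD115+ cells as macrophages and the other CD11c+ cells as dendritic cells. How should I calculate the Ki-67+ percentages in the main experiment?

Correct the populations first. Your CD115+ CD11c+ cells include both monocyte-derived macrophages and apparent dendritic cells, so cycling dendritic cells could be credited to macrophages. CD64 and CD206 will not resolve the mixture.

Use the free detector for intracellular RELMα, with a threshold from a fluorescence-minus-one control. Pool RELMα+ double-positive cells with CD115+ CD11c− macrophages, and RELMα− double-positive cells with CD115− CD11c+ dendritic cells. Then divide Ki-67+ events by total events in each pool. The assignment rests on limited steady-state evidence, so also report Ki-67 for the four subsets separately.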